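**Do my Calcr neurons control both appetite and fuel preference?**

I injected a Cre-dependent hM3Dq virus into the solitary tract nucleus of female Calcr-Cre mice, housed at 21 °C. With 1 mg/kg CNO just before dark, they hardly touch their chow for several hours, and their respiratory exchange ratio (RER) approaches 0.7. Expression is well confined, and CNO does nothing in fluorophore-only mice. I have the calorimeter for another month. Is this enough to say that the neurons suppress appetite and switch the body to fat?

**Best answer**

It is not enough yet, because a mouse entering torpor would give the same readings. A dose of 1 mg/kg can activate brainstem neurons so intensely that the animal cools and turns its whole metabolism down, mimicking or inflating both effects. Confined expression and clean controls offer no protection when the correct cells are responsible.

Spend your month looking for a dose that affects feeding while temperature and energy expenditure stay normal.

1. Let the mice settle in the chambers for three days, then record for three more without treatment. Report your 21 °C housing, which is below thermoneutrality and favours torpor.
2. Test vehicle against CNO at 0.03, 0.1, 0.3 and 1 mg/kg, allowing recovery between injections.
3. Read body temperature just before each injection, then 2 and 24 hours later.
4. Express gas exchange in ml/h. RER is VCO2/VO2, expenditure in kcal/h is (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h is 1.67 × (VO2 − VCO2). Even an RER near 0.7 need not mean more fat burned if total expenditure has collapsed.
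5. Examine hourly curves. Suppression may last only a couple of hours while RER stays down most of the night.
6. Base your claims on the lowest effective dose that spares both temperature and expenditure, and show stronger doses separately. If the effects never separate, report them jointly.

You may need about thirty times less CNO than you use now. That guide comes from a different population in males, so let your own titration set the value.

At the chosen dose, take food away an hour before a light-phase injection and ask whether RER falls further than it does with vehicle. That would argue against reduced eating as the whole explanation, although slow gastric emptying could play a part. Finally, check for sickness with conditioned taste avoidance before using the word "satiety".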